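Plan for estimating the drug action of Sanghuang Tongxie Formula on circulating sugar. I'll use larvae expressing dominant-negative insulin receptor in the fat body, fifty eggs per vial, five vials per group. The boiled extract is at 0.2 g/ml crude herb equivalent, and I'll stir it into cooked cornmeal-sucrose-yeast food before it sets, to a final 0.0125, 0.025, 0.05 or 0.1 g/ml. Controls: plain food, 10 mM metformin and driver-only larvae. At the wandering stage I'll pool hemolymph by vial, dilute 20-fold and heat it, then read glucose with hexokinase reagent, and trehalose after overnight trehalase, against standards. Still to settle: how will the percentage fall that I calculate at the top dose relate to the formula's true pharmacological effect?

Larval hemolymph sugar depends on the sugar and yeast eaten, and liquid stirred into finished food dilutes both. Reaching 0.1 g/ml from a 0.2 g/ml stock makes half the final volume extract, so the top-dose food has half the control's sucrose, yeast and cornmeal. The lower doses dilute it by about 6, 13 and 25%.

Could altered intake account for a fall? Here it readily could. Larvae can compensate partly by eating more, but they would need double the volume, and the extract's taste may deter feeding. Herbal sugars are unlikely to replace what is missing. Because dilution rises with dose, it can also mimic a dose response, and none of the controls matches it.

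The calculated fall will therefore mix drug action with a poorer diet and will probably overstate the pharmacological effect, by an amount these groups cannot reveal. I should substitute extract for recipe water so that final nutrients and agar are identical, then compare dye intake and time to wandering before attributing any fall to the formula.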